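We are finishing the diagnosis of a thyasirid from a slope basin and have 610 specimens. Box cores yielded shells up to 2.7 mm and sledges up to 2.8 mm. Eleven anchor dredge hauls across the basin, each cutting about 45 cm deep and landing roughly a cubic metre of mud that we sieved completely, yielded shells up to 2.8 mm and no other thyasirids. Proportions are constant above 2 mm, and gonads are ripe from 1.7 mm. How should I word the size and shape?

Describe the species as minute, and base the adult form on your largest intact shells. A suitable sentence is: "Shell minute, to 2.8 mm in 610 specimens, with proportions stable above 2 mm and gonads ripe from 1.7 mm."

An upper size limit is doubtful when it comes entirely from surface-skimming gear and small cores, which may miss large animals that are deeply buried or scarce. Your anchor dredges dug deeply, processed a great deal of mud across the basin and reached the same limit. They also contained no other thyasirid under whose name large individuals might be hiding. You need neither further sampling nor a warning about missing adults.

Continue with the ordinary description. Choose a well-preserved holotype above 2 mm and paratypes spanning the sizes. Give length, height and width, with ranges for the ratios. Illustrate the outline, hinge, lunule, posterior region, prodissoconch and lateral pouches. In the methods, list each gear with its penetration and largest shell, so readers can see what supports the diagnosis.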